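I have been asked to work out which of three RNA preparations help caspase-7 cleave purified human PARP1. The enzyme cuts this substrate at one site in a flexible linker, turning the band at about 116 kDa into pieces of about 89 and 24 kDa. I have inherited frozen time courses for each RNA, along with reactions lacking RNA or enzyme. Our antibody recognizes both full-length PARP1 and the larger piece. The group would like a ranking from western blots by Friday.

My first question is whether a cleaved molecule will leave the starting band. It may not when a protease shaves about 2 kDa off a tail, since the remainder keeps most epitopes and barely shifts. In that situation I would need a dye on the tip of that tail and a gel that retains the released peptide.

Here the only cut removes about 24 kDa. The 89 kDa product resolves easily from full-length PARP1, and the antibody sees both. The ordinary western will report cleavage properly, so I will go ahead without relabeling anything.

1. I will blot a dilution series of the time-zero sample to choose a load within the linear range. Saturated bands would conceal early substrate loss.
2. I will run each time course with its controls on a standard SDS gel, far enough to separate the two upper bands cleanly, then transfer and probe as usual.
3. I will measure both bands, subtract local background and confirm that the 89 kDa signal grows as the full-length signal declines. Loss without product would make me check loading and transfer.
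4. I will call an RNA stimulatory if product accumulates above both controls. Caspase-7 can cut without RNA, so that baseline matters.
5. I will divide full-length intensity by its starting value and fit F(t) = P + (1 − P)exp(−kt), where P is the fraction left at the plateau and k is the rate constant.
6. I will rank the preparations by initial rate, k(1 − P). If a reaction is nearly over by its first sample, I will repeat it with earlier sampling. Close rankings will need independent repeats too.

If an RNA tracks the no-RNA control, I will report no detectable stimulation under these conditions.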